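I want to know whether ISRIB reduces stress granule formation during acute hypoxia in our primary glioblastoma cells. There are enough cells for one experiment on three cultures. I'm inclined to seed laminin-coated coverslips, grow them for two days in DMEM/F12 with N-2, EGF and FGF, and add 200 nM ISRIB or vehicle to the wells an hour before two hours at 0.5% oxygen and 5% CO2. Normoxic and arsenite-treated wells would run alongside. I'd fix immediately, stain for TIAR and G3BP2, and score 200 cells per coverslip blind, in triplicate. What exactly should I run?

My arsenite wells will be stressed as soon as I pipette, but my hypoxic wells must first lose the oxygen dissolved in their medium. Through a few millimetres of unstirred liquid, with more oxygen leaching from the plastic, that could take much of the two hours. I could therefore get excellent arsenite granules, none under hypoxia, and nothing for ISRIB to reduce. A shallower layer will shorten that lag, but could the medium itself protect the cells once oxygen falls? DMEM/F12 was chosen for growth, and I have no evidence that it permits this response.

Reading its ingredients would not identify a culprit. It has been observed experimentally in glioblastoma cultures that sodium pyruvate, present here at about 0.5 mM, can prevent granules during acute hypoxia. The evidence is thin and the mechanism unsettled, but deoxygenating the medium would leave that risk in place.

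I'll grow the cells as planned, then rinse and switch all wells an hour beforehand to serum-free, high-glucose DMEM with glutamine and no pyruvate, containing 200 nM ISRIB or vehicle. I'll halve the volume just before hypoxia and treat normoxic controls identically. A few vehicle coverslips with 1 mM pyruvate restored will show whether it matters in my cultures. After two hours I'll fix immediately, score blind and compare drug with vehicle within each culture.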